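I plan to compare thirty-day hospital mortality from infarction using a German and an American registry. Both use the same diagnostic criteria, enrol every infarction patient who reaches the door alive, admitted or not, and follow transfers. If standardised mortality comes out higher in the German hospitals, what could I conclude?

With any collected sample, ask who was left behind, since losing an extreme subgroup shifts the average. Your design resembles comparisons of inpatient claims, where Germany normally includes deaths just after arrival, but American hospitals may bill them as outpatient visits. The country that records more completely then looks worse.

For that to happen, admission or billing must control entry to the dataset. In your registries neither does. Someone who dies twenty minutes after arriving counts as a case and a death in both countries.

So use the ordinary ratio, with all enrolled patients included. If its confidence interval excludes one, conclude that recorded hospital mortality is higher at the participating German sites, without attributing that to care, since severity and length of stay may differ.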